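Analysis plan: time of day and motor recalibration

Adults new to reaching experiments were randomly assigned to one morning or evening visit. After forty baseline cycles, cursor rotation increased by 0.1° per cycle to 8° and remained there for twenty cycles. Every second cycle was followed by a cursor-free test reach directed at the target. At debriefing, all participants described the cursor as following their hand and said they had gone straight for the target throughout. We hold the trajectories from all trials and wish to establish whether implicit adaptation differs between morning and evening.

The rotation was small and arrived in steps that went unnoticed, so participants had no reason to develop an aiming strategy, and none described one. Training and test reaches were therefore made with the same intention.

Interleaved tests can mislead when people must repeatedly set a strategy aside. Some aiming may persist into the test, favoring whichever condition has more of it, as happens early in a second encounter with a large, abrupt rotation. Such designs need trial-by-trial aim reports or clamped feedback. Here there is no strategy to persist, and we will use the test reaches directly. Because both groups received the same amount of normal feedback and neither underwent washout, no additional practice control is required.

We will first calculate hand direction at peak speed relative to the target, with compensation coded as positive. Trials with missing tracking or no completed movement will be removed by an analyst who does not know the visit times. Each participant's mean direction over the last ten baseline cycles will then be subtracted, separately for each target.

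The primary outcome will be the participant's mean test angle during the twenty cycles at 8°. We will compare morning with evening using a two-sided independent-samples test at the 0.05 level, and give the difference with its 95% confidence interval.

As a secondary analysis, we will compare the full series of test reaches with a cluster permutation test, shuffling group labels between participants. This can reveal a difference during the ramp that has closed by the final phase. Individual curves will be shown alongside the group means.

We will interpret a difference as a difference in implicit adaptation to a gradual rotation. If none is detected, the confidence interval will show how large an effect remains compatible with the data.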